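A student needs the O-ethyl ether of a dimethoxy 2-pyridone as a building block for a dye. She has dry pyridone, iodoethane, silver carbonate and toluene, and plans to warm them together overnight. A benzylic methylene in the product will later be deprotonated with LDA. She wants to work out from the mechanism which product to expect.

A pyridone can attack through nitrogen or oxygen, so the product ratio reflects competing pathways that depend on the electrophile. Chloromethyl ethyl ether, possibly through its oxocarbenium character, can react entirely at nitrogen despite silver, which makes diisopropylethylamine in DMF the better starting point for that reagent. Iodoethane, however, is an ordinary alkyl halide with no oxygen to stabilise such a cation. It follows that silver in a non-polar solvent should favour oxygen as usual. She should run her planned reaction in the dark, filter, purify and characterise the ether routinely.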